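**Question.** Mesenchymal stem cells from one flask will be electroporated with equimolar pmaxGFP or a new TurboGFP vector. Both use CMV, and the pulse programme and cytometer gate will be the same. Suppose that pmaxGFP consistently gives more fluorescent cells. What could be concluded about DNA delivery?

**Model answer.** Delivery is being inferred from a count that also depends on another difference between the groups. Such counts favour the group with more of the incidental trait. In learning tasks, for example, people who cling to a formerly rewarded choice are scored as exploring more.

Here the trait is reporter brightness, which carries marginal cells across the gate and could make the kit plasmid seem better delivered. Nothing firm about delivery follows.

Related GFPs are not interchangeable: replacing pmaxGFP's reporter with TurboGFP itself reduces brightness and percent positive. Put one identical reporter, with the same translation start context, into both backbones, and repeat the equimolar comparison on separate days. Any remaining gap reflects the vector, but calling it delivery requires an uptake measurement, such as plasmid qPCR on isolated nuclei.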